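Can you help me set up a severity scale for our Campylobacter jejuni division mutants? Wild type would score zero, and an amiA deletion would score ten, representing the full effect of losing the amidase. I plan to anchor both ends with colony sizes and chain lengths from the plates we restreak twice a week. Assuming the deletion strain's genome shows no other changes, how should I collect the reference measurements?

Anchor ten on your least-passaged amiA isolates. On plates, this mutant grows faster with passage and loses its longest chains within five transfers, even without a detectable suppressor. That comes from uncounted bench and microscope observations in one strain, but a softened anchor would inflate every other mutant's score.

Measure early isolates, their passaged descendants, wild type and a complemented strain on 24-hour plates, including clumps in the images. Publish both mutant readings with passage numbers. If only the twice-weekly line survives, try rebuilding the deletion before you fix the scale.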